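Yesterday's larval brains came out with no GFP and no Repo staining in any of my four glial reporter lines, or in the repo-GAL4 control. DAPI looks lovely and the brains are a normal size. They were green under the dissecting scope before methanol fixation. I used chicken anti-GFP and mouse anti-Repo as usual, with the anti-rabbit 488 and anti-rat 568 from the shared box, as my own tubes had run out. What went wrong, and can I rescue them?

Your secondaries don't match your primaries: anti-rabbit won't detect chicken anti-GFP, and ordinary cross-adsorbed anti-rat won't detect mouse anti-Repo. Methanol also destroys most native GFP fluorescence, which explains the lost green. The primaries should still be bound, so the brains are very likely rescuable.

- If they are mounted, float the coverslips off in PBS, soaking longer for hardset mountant, and gently lift the brains out.
- Wash three times for 15 minutes in PBS with 0.3% Triton, then block for 30 minutes in 5% normal goat serum.
- Add anti-chicken 488 and anti-mouse 568 at 1:500, overnight at 4 °C. There is no need to strip the old secondaries.
- Wash as before and remount with spacers.

Try a few repo-GAL4 control brains first, with two hours in secondary at room temperature, and you'll know today. You should see Repo-positive nuclei in the GFP-labelled glia. Keep the rest in PBS at 4 °C meanwhile.

If the signal is weak, repeat both primaries overnight, followed by the correct secondaries. Should that fail, dissect fresh brains and fix for 20 minutes in 4% formaldehyde, which preserves native GFP and works well for Repo. When borrowing the anti-mouse, check that it isn't also in the 488 channel, as shared tubes are easily confused.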